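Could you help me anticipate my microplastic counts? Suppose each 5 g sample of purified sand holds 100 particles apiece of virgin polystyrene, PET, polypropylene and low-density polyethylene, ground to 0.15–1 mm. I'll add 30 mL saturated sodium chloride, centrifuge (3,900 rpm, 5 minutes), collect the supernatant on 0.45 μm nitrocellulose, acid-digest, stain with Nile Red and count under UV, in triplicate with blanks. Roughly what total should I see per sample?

Your count depends first on which particles float. Salt flotation suits the light plastics common in beach litter, and it assumes that the polymer is less dense than the brine, which is about 1.20 g/mL at saturation. Polypropylene (about 0.90), low-density polyethylene (0.92) and polystyrene (1.05) all qualify. PET, at about 1.38, does not, so it will settle with the sand. Centrifuging only speeds that separation and tends to dislodge bubbles that might have carried a few PET fragments upwards. This removes nearly a quarter of your particles before staining.

The other losses should be smaller. Floating particles can stick to the tube wall during transfer or be trapped under sand, but thorough mixing, rinsing and a repeat extraction should limit this to roughly 5–15%. The three buoyant polymers generally stain well enough to count at 0.15–1 mm, and purified sand offers little organic matter to give false positives.

Expect a little under 300 particles per sample, roughly 260–290 with careful handling, out of the 400 added, with almost no PET among them. Your triplicates could agree closely and your blanks be clean despite this loss. To recover all four polymers, use sodium iodide or zinc chloride at about 1.6 g/mL, which floats PET while quartz sand (2.65) still sinks. Then run a PET-only spike through the whole procedure to check that it also survives your digestion and stains visibly.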